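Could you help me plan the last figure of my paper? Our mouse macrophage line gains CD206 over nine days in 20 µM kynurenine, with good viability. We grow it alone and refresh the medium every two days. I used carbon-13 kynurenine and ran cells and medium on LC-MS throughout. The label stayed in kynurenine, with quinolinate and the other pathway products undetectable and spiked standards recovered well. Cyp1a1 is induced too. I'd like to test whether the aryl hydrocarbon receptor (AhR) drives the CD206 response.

Going straight to AhR is reasonable. A slow kynurenine response can mislead when macrophages convert it to quinolinate, which raises CD206 in its own right. Your tracing covers both cells and medium across the treatment and shows no such conversion, so an enzyme block has nothing to remove. Proceed with a standard receptor study.

1. Run a kynurenine dose series around 20 µM, with matched solvent in every well. Prepare solutions fresh and keep your feeding schedule. Choose a dose that gives a clear response without harming the cells.

2. Treat with vehicle or kynurenine, each with and without an AhR antagonist such as CH223191. Titrate the antagonist to a tolerated dose that prevents Cyp1a1 induction, add it an hour before kynurenine, and replace it at every medium change.

3. Measure Cyp1a1 RNA after about six hours and again at the end, to show that inhibition lasted. On day nine, measure CD206 on live single cells, using a fluorescence-minus-one control to set the gate.

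4. Repeat the treatment after disrupting Ahr with two independent guides, alongside a nontargeting control. Verify loss of the protein, then restore AhR expression to see whether the response returns.

5. If you intend to claim immune suppression, wash the macrophages and culture them with stimulated, dye-labeled CD8 T cells. Pick a cell ratio at which untreated macrophages have little effect on division.

6. Repeat on independently started cultures. Compare the kynurenine-minus-vehicle difference between AhR-intact and AhR-blocked conditions, since losing the receptor may shift baseline CD206.

If both antagonist and knockout remove the increase, and re-expression restores it, report that the response requires AhR in this line. If Cyp1a1 induction disappears but CD206 still rises, AhR is being activated without being necessary for that phenotype, and you should look for another target of kynurenine.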